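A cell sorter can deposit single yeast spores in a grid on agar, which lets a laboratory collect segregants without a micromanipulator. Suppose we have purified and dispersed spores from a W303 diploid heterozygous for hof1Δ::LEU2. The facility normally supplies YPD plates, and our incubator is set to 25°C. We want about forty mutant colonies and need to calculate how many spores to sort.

A grid position yields a mutant colony only if its spore inherits the deletion, with probability one half, and then grows, with probability s. Sorting n spores gives about ns/2 mutants, so forty requires n = 80/s.

The tempting assumption is that cool, rich plates make s nearly one. For W303 hof1Δ on YPD at 25°C, however, s is effectively zero, and no sample is large enough. On synthetic glucose medium at 25°C most of these spores grow, so about two hundred should suffice, plus an allowance for sorting losses. The agar matters however the spore reaches it.

We therefore bring nonselective plates made with complete supplements, 6.7 g yeast nitrogen base with ammonium sulfate, and 20 g each of glucose and agar per litre. We sort directly onto them, allow about a week, and continue on synthetic medium afterwards, since YPD harms growing mutants too.

Equal inheritance also provides a check: Leu+ haploids divided by Leu− haploids should approach one. Stray diploids are also Leu+, so we exclude them by mating tests. This medium preference may not extend to other strains, for which we would compare the ratio on both media.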